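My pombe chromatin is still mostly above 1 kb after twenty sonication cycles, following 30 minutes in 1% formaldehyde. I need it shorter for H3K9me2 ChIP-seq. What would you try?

I'd cut the fixation first, to 10 to 15 minutes in 1% formaldehyde at room temperature, followed by 125 mM glycine for five minutes. Thirty minutes is used in pombe, but it makes chromatin harder to shear, and a histone mark doesn't need it.

Before making new samples, check that you are sizing properly reversed DNA, since crosslinked chromatin runs misleadingly large. Heat an aliquot at 65°C overnight, treat with RNase A and proteinase K, purify it and run it on 1.5% agarose. If you already do this, the shearing really is poor.

The next suspect is how much energy reaches the sample. Bead beat until at least 80 to 90% of cells look broken under the microscope, then pellet the chromatin and resuspend it in lysis buffer with 0.1% SDS. Assuming a Bioruptor, use about 20 to 25 OD units of cells in 300 µl, in the recommended hard plastic tubes, on high power for 30 seconds on and 30 off. Keep the bath at 4°C and at the marked level, without floating ice, and avoid foam. If it remains stubborn, halve the cell concentration or shear in 0.5% SDS and dilute to 0.1% before adding antibody.

To separate these causes in one experiment, split a culture, fix for 10 and 30 minutes, and sample each after 10, 20, 30 and 40 cycles. Choose the fewest cycles that put most DNA at 200 to 500 bp. If neither shifts, try a colleague's proven chromatin or another sonicator. Your existing samples may well be rescued by dilution and another 10 to 20 cycles.

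The fallback is MNase, titrated to mostly mono- and dinucleosomes and followed by brief sonication, which works well for histone marks. Either way, heterochromatin shears less readily than bulk chromatin and can be lost in the clearing spin, so check dg/dh enrichment over act1 by qPCR, ideally against clr4Δ, before making libraries.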